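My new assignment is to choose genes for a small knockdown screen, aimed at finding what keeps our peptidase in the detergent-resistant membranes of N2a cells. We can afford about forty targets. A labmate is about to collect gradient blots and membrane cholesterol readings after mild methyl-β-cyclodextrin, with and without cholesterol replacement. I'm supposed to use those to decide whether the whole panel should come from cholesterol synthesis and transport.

Any pathway I omit can't produce a hit, so I need to know what these data can exclude. As planned, they exclude very little. Gentle cyclodextrin can push proteins out of N2a buoyant fractions with no measurable bulk cholesterol drop, while phosphatidylcholine and sphingolipids make up less of the total. Cholesterol replacement reverses the shift anyway. A rescue therefore wouldn't rule out those lipids, and a flat reading wouldn't rule out surface cholesterol. Which one drives the shift is an open question.

The pattern is known for insulin-degrading enzyme and partly for flotillin, and results vary by lab. I'll check ours before ordering.

We need three independent runs of vehicle, cyclodextrin, replacement and matched recovery without cholesterol. I'll have every sample fractionated, whatever its cholesterol value, and blot membrane totals too. I'll measure all three lipids against standards, per milligram of protein.

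If the peptidase shifts, cholesterol alone drops, and only replacement restores both, I'll concentrate on cholesterol genes. If it shifts with other losses, or none detectable, I'll divide the panel among all three lipid pathways.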